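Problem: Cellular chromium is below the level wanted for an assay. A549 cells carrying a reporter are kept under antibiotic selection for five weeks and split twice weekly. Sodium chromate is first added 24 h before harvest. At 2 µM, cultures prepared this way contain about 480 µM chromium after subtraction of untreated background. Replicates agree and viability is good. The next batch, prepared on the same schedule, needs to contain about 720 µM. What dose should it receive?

Raise the dose in proportion, to 3 µM, and keep the exposure at 24 h. The new dose equals the tested dose multiplied by the target burden and divided by the measured burden, which here is 2 × 720/480. One-day uptake in A549 cells is roughly proportional to dose in this range.

A first-day reading becomes misleading when it is used to predict the burden of cells grown and passaged in chromate for weeks. Those cells can settle at around a third of their 24 h level despite redosing, so their burden has to be measured separately. In this protocol, the five weeks of passaging take place before any chromate is added. The existing measurement and the planned assay both concern a single day of exposure, so no chronic pilot or correction is needed.

Use the same seeding density and medium volume as before. Digest a sister well, divide its chromium amount by the product of cell number and mean cell volume, and subtract the untreated value. Confirm that viability remains acceptable at the higher dose.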